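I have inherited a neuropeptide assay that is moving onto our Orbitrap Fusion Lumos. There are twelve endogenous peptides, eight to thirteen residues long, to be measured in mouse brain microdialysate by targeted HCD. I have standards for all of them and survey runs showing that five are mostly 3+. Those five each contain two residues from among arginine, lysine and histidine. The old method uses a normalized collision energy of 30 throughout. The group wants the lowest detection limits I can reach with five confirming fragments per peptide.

What matters first is whether charge exceeds the number of Arg, Lys and His residues, ignoring the N-terminal amine. For those five 3+ ions it does, so I will keep them and tune them first. Their third proton has no basic side chain to hold it and probably promotes cleavage at very low energy.

My first guess for them is about 15, half the old setting, while their 2+ forms should start around 26 to 30. I am tempted to compromise at 22 because I need five fragments, but that reasoning is wrong. Several specific fragments can be abundant in the mid-teens, and pushing harder can break up the long ones. Surviving precursor does not bother me.

Those guide values belong to an Exploris 480, and a gap of ten units between charge states has only thin support, so I need measurements on the Lumos.

1. I will infuse the standards in pools with no shared isolation windows.
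2. For every charge state, I will acquire energies from 4 to 42 in increments of 2, five scans each, in shuffled order. Beginning at 20 could hide the peak.
3. I will remove precursor-derived ions and fragments shorter than three residues, since they do little to identify a peptide.
4. I will average the replicates, rank the fragments afresh at each energy, and pick the energy with the highest absolute intensity at rank five.
5. I will check that this intensity declines on either side, then divide it by the rank-five intensity at 30. A ratio of at least 1.5, with p below 0.05 in a one-sided Welch's test, counts as a clear benefit.
6. I will confirm the dominant charge by LC-MS with the final method and save reference spectra at the selected energies.

The other seven peptides get swept afterward, since the count only sets my priorities.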